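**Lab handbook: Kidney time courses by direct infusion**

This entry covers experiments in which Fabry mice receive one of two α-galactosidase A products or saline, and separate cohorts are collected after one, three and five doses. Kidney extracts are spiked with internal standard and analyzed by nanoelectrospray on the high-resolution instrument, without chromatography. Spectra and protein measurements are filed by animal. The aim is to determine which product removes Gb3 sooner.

Most people first plot total Gb3 against time. Both curves then settle toward the same floor, because hydroxylated kidney Gb3 scarcely responds to enzyme, and the faster product's relative advantage is understated.

1. Define species with zero, one and two extra hydroxyls from pooled saline and treated samples. Including saline preserves species that treatment removes.
2. Verify adduct assignments. An extra hydroxyl adds 15.9949 Da, only 0.021 Da more than exchanging sodium for potassium, and there is no retention time to help you.
3. Correct for internal standard and protein, then sum each class per mouse. This separates responsive from persistent material.
4. **At each collection, compare products on non-hydroxylated Gb3.** Give the geometric mean ratio and confidence interval, which the persistent pool no longer compresses.
5. Plot all classes and the total as percentages of time-matched saline, because losing one class does not empty the kidney.
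6. Check that the hydroxylated curves remain near 100%. Evidence for their stability is narrow and does not cover every time point, so report any decline.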